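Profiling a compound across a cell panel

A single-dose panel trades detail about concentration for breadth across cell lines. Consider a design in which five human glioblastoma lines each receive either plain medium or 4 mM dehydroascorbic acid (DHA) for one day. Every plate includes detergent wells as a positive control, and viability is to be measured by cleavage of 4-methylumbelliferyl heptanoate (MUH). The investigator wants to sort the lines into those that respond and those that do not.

Such a panel needs two measurements per well: MUH, followed by staining of attached protein with sulforhodamine B (SRB). At this dose and time, glioblastoma cultures can show up to about half less protein than controls with almost unchanged MUH fluorescence. The trend extends across several lines, so sorting by fluorescence alone would put responders in the wrong group. Detergent wells offer no protection, as they demonstrate only that wholesale killing is detected.

MUH reports esterase activity, which follows cell number only within the linear range and when activity per cell is constant. A signal plateau or more activity in the remaining cells might explain the discrepancy, but its cause is unknown.

Rinse the cells with phosphate-buffered saline (PBS) and supply 100 µg/mL MUH in medium lacking serum and phenol red. After one hour at 37 °C, record emission at 460 nm. Rinse twice at once with cold PBS, fix with 10% trichloroacetic acid (30 minutes, 4 °C), and perform standard SRB staining.

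For each line, tabulate both signals as percentages of its untreated values. Classify a line as responding when SRB falls beyond replicate scatter, however steady its fluorescence.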